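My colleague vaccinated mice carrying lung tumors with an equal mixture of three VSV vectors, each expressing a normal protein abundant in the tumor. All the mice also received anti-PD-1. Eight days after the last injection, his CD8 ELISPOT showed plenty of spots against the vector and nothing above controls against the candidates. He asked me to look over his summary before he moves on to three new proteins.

Reading at the antiviral peak is customary, but it assumes that self-antigen responses keep the same schedule. They can emerge weeks later, particularly at a third of the dose, so these candidates remain undecided.

I advised repeating with a preassigned harvest around 30 days after the last injection. He should compare background-subtracted counts with same-day irrelevant-vector controls given equal virus and antibody, then try any negatives separately at full dose. The delay is not established across tumor models, so an accompanying day 10 group would show whether it occurs in his.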